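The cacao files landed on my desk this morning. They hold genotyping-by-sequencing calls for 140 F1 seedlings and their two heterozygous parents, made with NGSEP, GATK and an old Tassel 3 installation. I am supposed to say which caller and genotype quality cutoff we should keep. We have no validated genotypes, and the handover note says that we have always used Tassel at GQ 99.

Ninety-nine sounds safe, but it is only the caller's opinion of itself. Overcalled heterozygotes could be turning monomorphic sites into SNPs wholesale, and checking shared, segregating markers would never show me. Evidence against Tassel 3 is narrow, so I'll test all three complete files.

I'll remove stray or poorly sequenced seedlings, repeats and fixed alternative sites, then require 80% called after GQ filtering. For n calls, I need Ho = heterozygotes/n and MAF = minor allele copies/(2n).

My key tally is minor-allele carriers at Ho <0.2, the AA×AA sites. At Ho 0.2–0.8, I'll tally minor-allele homozygotes and inconsistent parents if MAF ≤0.37, or homozygous parents if it is higher. Calls in those two classes are my mappable yield. Above 0.8, I'll tally homozygous seedlings and heterozygous parents against that class's calls.

Then I'll vary GQ and pick by comparing monomorphic and mappable errors separately at matched yield. The map gets sites with Ho around 0.4–0.6 and consistent parents, and should resolve into ten linkage groups.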